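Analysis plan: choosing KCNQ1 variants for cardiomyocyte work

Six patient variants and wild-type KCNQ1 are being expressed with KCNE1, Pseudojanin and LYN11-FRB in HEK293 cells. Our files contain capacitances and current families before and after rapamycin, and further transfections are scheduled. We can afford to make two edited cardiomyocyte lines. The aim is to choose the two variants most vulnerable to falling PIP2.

Ranking by percentage inhibition after rapamycin could put the best candidates last. Pseudojanin works before recruitment, so the most vulnerable variants may have almost no current left to lose. This is not seen in every laboratory, and we will test it for each variant.

Each will be recorded alone, with dead enzyme plus anchor, with active enzyme plus anchor, and with unanchored enzyme. We will select 10–25 cells per condition by fluorescence, with no minimum current, and measure two minutes after break-in without rapamycin.

End-of-pulse and peak tail currents will be divided by capacitance. The primary outcome at each voltage will be basal inhibition = 1 − (mean test density / mean dead-control density), using that variant's own control.

Where baselines match, rapamycin ratios will be compared with time-matched dead controls. Elsewhere, ratios will describe residual current only.

Variants with substantial basal loss will receive priority, once surface and total protein measurements, including an export-blocker control, exclude missing channels. Nearly silenced variants will be treated as tied. The ranking will not measure binding affinity.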